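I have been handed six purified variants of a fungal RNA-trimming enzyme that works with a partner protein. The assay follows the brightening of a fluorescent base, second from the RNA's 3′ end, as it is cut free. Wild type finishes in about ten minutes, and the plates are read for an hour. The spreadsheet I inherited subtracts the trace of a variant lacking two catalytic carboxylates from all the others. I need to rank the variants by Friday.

The signal records all the product made so far, so a slow enzyme keeps gaining after wild type runs out of RNA. Conversion is roughly 1 − exp(−3rt/T), where r is the relative rate and T is wild type's time to 95%. If my reference variant kept 5% activity, it would convert over half its RNA within the hour. Subtracting that would erase my weak variants.

I cannot assume it is dead. Even for SARS-CoV-2 nsp14 D90A/E92A, labs disagree: limited 2-aminopurine evidence suggests nsp10-dependent activity, while FRET and gels can show none, for unknown reasons.

I will therefore take RNA without enzyme as zero and calculate (F − F_RNA)/(F_free − F_RNA), using equimolar free reporter for F_free. My reporter needs two excisions, so I will read past any lag and rank by lags and subsequent slopes per unit enzyme.

If the reference rises, I will test the separately purified subunits alone and together at matched concentrations. Comparable activity from one component suggests contamination. Activity only on mixing supports intrinsic catalysis, although wild-type carryover remains possible. I will also check that preparation on a gel.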